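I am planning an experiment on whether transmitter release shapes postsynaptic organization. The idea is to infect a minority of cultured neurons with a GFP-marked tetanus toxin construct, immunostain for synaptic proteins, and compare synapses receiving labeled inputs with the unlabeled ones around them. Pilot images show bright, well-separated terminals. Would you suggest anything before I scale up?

Add sister cultures infected with a matched reporter-only virus, and compare GFP-positive synapses across the two conditions. Unlabeled terminals in toxin cultures may also be silent, because cleaving VAMP2 can take less expression than seeing GFP does. Even the strictest cutoff leaves them among your controls, where they mask real effects.

Infect both sets sparsely on the same day, sample dendrites of GFP-free cells, and analyze coverslips blocked by preparation. Check that overall activity is comparable. Evidence on how common this silencing is remains thin, so stain your own unlabeled terminals for uncleaved VAMP2.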